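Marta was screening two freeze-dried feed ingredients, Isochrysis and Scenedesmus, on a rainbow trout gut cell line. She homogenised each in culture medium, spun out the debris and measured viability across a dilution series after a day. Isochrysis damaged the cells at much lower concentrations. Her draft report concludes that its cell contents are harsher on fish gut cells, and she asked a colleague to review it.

The conclusion is premature, because Marta's lysates also contain whatever dried onto the algae at harvest. Even freshwater Scenedesmus carries cultivation residues, and her spin left everything dissolved in place. Such material can account for a large gap between powders.

She should rinse both before breaking them. That means mixing 0.5 g gently into isotonic medium to make 5 mL, pelleting as softly as possible, and doing the same with fresh medium, keeping both rinses. She can then make the pellet up to 5 mL, bead-mill at 4°C, check for breakage and remove coarse debris with a light spin. Rinsed and original preparations belong on one plate, in tenfold steps from 1% to 0.0001%, for the whole day.

Salt is only the suspected culprit, and the benefit for trout cells needs checking. If equivalent doses of the rinses do harm while the extract improves, the harmful material was removable. A toxic second rinse calls for a third. She should also assay protein and pigment in each fraction to see whether the algae merely leaked their contents.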